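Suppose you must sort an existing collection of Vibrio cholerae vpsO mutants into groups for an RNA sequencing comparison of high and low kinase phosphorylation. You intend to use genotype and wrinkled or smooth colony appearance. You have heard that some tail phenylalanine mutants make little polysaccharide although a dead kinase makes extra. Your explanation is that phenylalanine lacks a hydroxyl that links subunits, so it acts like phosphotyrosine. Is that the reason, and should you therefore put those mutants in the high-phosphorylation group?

**1. Does the missing hydroxyl explain the low output?**

It might, but that contact remains a hypothesis. The substitutions likely weaken the oligomer, as phosphorylation does, though they could simply impair something the tail does in production. What is known, in one strain at least, is that a particular four-site mutant makes roughly 25-fold less polysaccharide while the dead kinase makes more. Plan around that disagreement. Calling the mutant unphosphorylated gets the overall effect backwards, and calling it a phosphorylation mimic would rest your sequencing on a guess.

**2. How should the groups be defined?**

Use strains that retain all their tyrosines. Take the parent, the Walker A lysine-to-alanine kinase, the phosphatase deletion, and the strain carrying both mutations. Leave out the vpsO deletion, which loses the protein and almost all production.

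Grow at least three independent cultures of each. Blot for phosphotyrosine and for VpsO, whose abundance also changes. Verify that the signal in the phosphatase deletion disappears in the double mutant, because a blank lane proves little when phosphatase is present.

Then quantify polysaccharide by immunoblotting spotted dilutions, as colony appearance can hide an increase. Expect phosphatase loss to raise phosphorylation and lower output, and the dead kinase to override its colony defect. Phosphorylation inhibits production overall, although these strains do not reveal the responsible sites.

**3. Can any phenylalanine mutant join the low-phosphorylation group?**

Possibly, since they do not all reverse. Changing only the last tail tyrosine lowers output about threefold, but by colony appearance alone the other five single changes do little and one pair resembles the dead kinase. Measure each candidate's output and VpsO beside the parent and dead kinase. Admit it provisionally if it shifts with the dead kinase and protein loss cannot explain that.

For the main sequencing contrast, use the phosphatase deletion against the double mutant, with the parent and dead kinase as references.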